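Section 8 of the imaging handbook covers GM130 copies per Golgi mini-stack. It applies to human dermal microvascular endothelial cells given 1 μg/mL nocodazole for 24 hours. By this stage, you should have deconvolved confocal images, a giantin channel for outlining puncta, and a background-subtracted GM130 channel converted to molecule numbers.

A quick per-punctum average can overshoot by about 50%, because around half these puncta may be paired stacks.

1. Measure each unsplit giantin object's length L, because length indicates its stack number.
2. Assign n = max(1, round(L/0.6 μm)), since one stack spans roughly 0.6 μm.
3. Divide each cell's summed molecules by its summed n, so that pairs count twice.
4. Record your dimer fraction, and verify pairing and unit length by electron microscopy, because findings vary among labs.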